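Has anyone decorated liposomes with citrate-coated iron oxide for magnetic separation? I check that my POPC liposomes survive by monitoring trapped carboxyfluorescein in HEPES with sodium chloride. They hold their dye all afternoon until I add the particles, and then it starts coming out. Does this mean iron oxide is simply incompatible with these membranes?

So far, you have shown incompatibility in that buffer. An afternoon without leakage clears salt acting alone, but leaves open that salt and particles act together. This happens with citrate gold on phosphocholine membranes. It may not carry over to iron oxide, so check before abandoning the material.

Replace the sodium chloride with sucrose and run the two versions side by side. Both should match the measured osmolarity of your dye solution and share their HEPES concentration, pH, liposome stock and particle dose per lipid. Include particle-free traces for each. A further run with neither osmolyte, plus its own osmotic blank, tests whether sucrose is protective.

Use Triton for complete release and compute 100 × (F − Fblank)/(FTriton − Fblank), where F is your reading and the blank matches its medium. Iron oxide absorbs light, so check its effect on free dye too.

Leakage in both versions means that removing salt will not rescue the preparation. If only saline leaks, low-salt separation may work. Confirm attachment by electron microscopy and check aggregation by light scattering, because retained dye says nothing about binding.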